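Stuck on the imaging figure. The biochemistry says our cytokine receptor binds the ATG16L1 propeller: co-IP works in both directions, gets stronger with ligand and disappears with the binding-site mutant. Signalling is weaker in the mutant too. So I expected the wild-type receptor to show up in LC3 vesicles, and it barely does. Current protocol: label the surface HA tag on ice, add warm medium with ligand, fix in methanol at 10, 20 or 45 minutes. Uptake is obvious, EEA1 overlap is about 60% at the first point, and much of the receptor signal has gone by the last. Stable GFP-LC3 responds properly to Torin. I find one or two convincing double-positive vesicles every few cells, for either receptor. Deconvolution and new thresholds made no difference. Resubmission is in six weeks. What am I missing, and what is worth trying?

You're probably missing a lysosome inhibitor. Your receptor disappears by 45 minutes, so double-positive vesicles may be destroyed almost as they form, and acid also quenches GFP. Torin only shows that the reporter responds.

Pretreat for an hour with 100 nM bafilomycin A1 and keep it in during labelling and chase. Bafilomycin blocks V-ATPase-driven LC3 lipidation onto endosomes, which also needs the propeller, but propeller binding doesn't mean your receptor uses that route. With IL-10RB, the drug reveals propeller-dependent overlap. Receptors differ, so in parallel, preload E64d and pepstatin A (10 µg/ml each, about four hours), which spare the V-ATPase. Compare both receptors, with and without ligand, at 20, 45 and 90 minutes. If the late HA signal isn't rescued, suspect recycling or antibody loss.

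Methanol can also dim GFP, so try 4% formaldehyde with saponin and an anti-GFP stain. Score z-stacks blind, with a rotated-channel control, since accumulating puncta raise chance overlap. You want a ligand-dependent increase in the fraction of receptor vesicles carrying LC3 that is weaker or absent in the mutant.

The other possibility is that binding controls trafficking or signalling without much LC3 recruitment, which your biochemistry allows. Stain for ATG16L1 at 5 to 20 minutes, or try receptor/ATG16L1 proximity ligation with the mutant as your negative control.

Give the pilot two weeks. If it works, spend the rest on three repeats. Otherwise, build the figure around ATG16L1 proximity or any difference in EEA1 and LAMP1 kinetics, and drop the LC3 claim.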